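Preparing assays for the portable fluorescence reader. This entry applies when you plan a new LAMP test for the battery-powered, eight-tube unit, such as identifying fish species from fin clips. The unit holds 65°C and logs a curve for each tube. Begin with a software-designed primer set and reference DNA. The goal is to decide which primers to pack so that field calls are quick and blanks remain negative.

1. Obtain the original FIP/BIP pair plus versions with F1c and B1c both reduced, from the 5′ end, to 18, 16, 14 and 12 nt. Default 20-22 nt stems are often slower or noisier, and each set has its own optimum.

2. Aim for individual stem Tm values above 45°C, but try 35-40°C if blanks keep rising. Some sets only become clean there.

3. Load four positives and four blanks per pair, with identical reagents, for 90 minutes. Short runs hide late background.

4. Shortlist the fastest pair with minimal signal in every blank. Speed alone does not prevent false calls.

5. Test it against the original, giving each three strong positives, eight negatives and eight replicates at the original's lowest usually detected input. The advantage has been shown only for one gene, using abundant plasmid and guanidine, so sensitivity needs checking here.

6. Examine low-copy products on a gel. Genuine ones ladder, whereas background tends to smear.

7. If the shorter pair is quicker or cleaner and detects as often, confirm it with 20 negatives and replicated dilutions in fin extract, then pack it. Otherwise, take an adequate original or choose another site.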